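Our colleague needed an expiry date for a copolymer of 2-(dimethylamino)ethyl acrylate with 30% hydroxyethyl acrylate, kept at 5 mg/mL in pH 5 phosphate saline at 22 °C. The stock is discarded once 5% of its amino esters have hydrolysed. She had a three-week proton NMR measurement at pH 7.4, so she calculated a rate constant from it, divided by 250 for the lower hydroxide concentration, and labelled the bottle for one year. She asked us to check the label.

The label should read about three days. This polymer's hydrolysis is not proportional to bulk hydroxide. Moving from pH 7.4 to 5 slows it only about sixfold initially and twentyfold later. Her three-week average also hides a fast first phase, which matters most for a tight limit.

She should calculate the budget, −ln(1 − 0.05) = 0.051, subtract any hydrolysis already present, and divide by the initial rate constant at pH 5, provisionally 0.016 per day. A longer expiry requires measuring the fast and slow rates separately in her storage buffer.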